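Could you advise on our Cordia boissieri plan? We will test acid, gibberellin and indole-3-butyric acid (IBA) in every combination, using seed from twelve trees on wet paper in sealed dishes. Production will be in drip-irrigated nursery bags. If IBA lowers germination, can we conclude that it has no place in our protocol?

You would be judging a component under conditions it won't be used in, and a poor fit to the test can resemble a real defect. Similarly, lipid-polymer membranes can leak when prepared with an oil mixture suited to pure lipid, and the polymer gets blamed.

Constant wetness may penalize IBA powder by encouraging mold, though that is untested. In draining soil, on limited evidence, the ranking flips: gibberellin alone fails and all three together succeed. IBA's own contribution is unknown, but you could be discarding your best recipe.

Keep both IBA and scarification until you have tried the combination in your bags. Use 95% sulfuric acid for 120 minutes, neutralize and wash, then 100 mg/L gibberellin for 24 hours, then 3% IBA, drying between stages. Include untreated, single-treatment and acid-plus-gibberellin groups, and allow at least two months.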